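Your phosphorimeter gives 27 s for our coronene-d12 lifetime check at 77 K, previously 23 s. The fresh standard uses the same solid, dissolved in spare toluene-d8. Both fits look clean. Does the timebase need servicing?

Probably not. Assuming the old standard used an ordinary protonated solvent, the toluene-d8 is my first suspect. Deuterating the glass can lengthen the lifetime of a long-lived triplet even when the molecule itself has no C-H bonds, and a 17% error would be extraordinary for a digital clock. Decay rates add, and your change is only about 0.006 per second, so a small loss pathway could explain it.

These are the causes I'd consider, likeliest first:

- The matrix has changed. Deuterated coronene has so little internal nonradiative decay that its surroundings matter, and solvent C-D vibrations may accept its energy less readily than C-H vibrations. The size of the effect is hard to predict, so remake the standard in the original solvent at the original concentration.
- The preparation differs. The old sample may have contained more oxygen, other quenchers or aggregates, or frozen differently. Match the degassing and cooling, and let the tube equilibrate fully immersed in nitrogen.
- The acquisition or fit differs. A baseline error can shift the lifetime while leaving a convincing fit. Record for at least 150 s, measure the dark level separately, and use the same excitation intensity, wavelengths and fitting window.

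The quickest test is to run the old standard, if you still have it, alongside the new one. Readings of 23 and 27 s in the same session put the difference in the samples. Otherwise, use the remade standard for that comparison. To pin it on deuteration, compare identically prepared tubes in toluene and toluene-d8.

You can also check the clock directly by interrupting a signal twice during a kinetic trace, 100 s apart by stopwatch, using your usual time settings. An error large enough to explain your result would show about 117 s, and that would justify servicing. If it shows 100 s but both samples read long, look at the baseline and sample temperature.

If 27 s holds over three separate freezes, you can keep the new tube as your standard. Seal it and label it with its solvent, including the deuteration, and its own reference value.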